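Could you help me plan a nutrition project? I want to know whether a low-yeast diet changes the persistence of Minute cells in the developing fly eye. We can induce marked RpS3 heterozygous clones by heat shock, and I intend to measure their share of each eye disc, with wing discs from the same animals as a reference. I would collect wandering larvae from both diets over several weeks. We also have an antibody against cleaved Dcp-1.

Sex every larva before dissection, and compare diets within each sex. In the wing pouch, Minute coverage is substantially lower in males, so an uneven collection can masquerade as a diet effect. That gap persists with autosomal FLP and is absent from neutral clones. The evidence comes from one laboratory, and you should not assume the same direction in the eye.

1. Begin with males and females from one standard-food vial, and measure the gap in both tissues.
2. Include both diets in every heat-shock batch, keeping the sexes separate through staining.
3. Divide loser area by pouch area for wings, and by a consistently defined disc area for eyes.
4. Image Dcp-1 through the full depth. Score the dying fraction of losers within about two cell diameters of winners, and separately in clone centres.

Read coverage and death together. In the wing, border death does not detectably differ between sexes despite the coverage gap. Likewise, if low yeast reduces coverage while leaving border death unchanged, suspect a growth effect before claiming stronger competition.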